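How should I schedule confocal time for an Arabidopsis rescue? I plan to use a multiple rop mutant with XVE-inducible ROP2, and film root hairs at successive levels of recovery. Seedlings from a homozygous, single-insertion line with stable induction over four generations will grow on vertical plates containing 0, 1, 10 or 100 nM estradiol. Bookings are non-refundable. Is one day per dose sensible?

Best answer. Silencing is the usual fear with inducible lines, but four generations of stable induction make it unlikely here.

Your schedule does assume that evenly spaced logarithmic doses give evenly spaced outcomes. A steep response can fit inside a single gap, or lie beyond the series altogether. You could then pay for three days of indistinguishable root hairs and never film partial recovery.

There is reason to check. In moss, XVE-driven ROP2 can deliver its full range of rescue below 1 nM, and doubling the dose can change the developmental state. Yet some lines require 1 µM for maximal induction. Nobody knows why, and these numbers may not carry over to roots.

Before booking, sow on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, along with 1 µM, and inspect the hairs under a stereomicroscope. You need that last plate before deciding that rescue has levelled off or failed. If it increases expression or rescue, explore 1 nM to 1 µM, narrowing to twofold steps where the hairs change. Go by their length and shape, since RT-qPCR may miss low-dose differences and the transgene may never match the whole family's output. Then book enough sessions to cover each distinct state, mixing states within each day.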